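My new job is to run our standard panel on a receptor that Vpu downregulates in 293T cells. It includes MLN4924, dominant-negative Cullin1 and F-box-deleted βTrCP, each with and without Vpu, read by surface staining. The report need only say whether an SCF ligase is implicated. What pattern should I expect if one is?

These are interference tests, and an interfering protein can leave a process running even when its normal counterpart is required. The βTrCP construct has that unexplained weakness: it can restore one dependent substrate and miss another. It could easily do so here.

To mislead me, though, that miss would have to be used to exclude a particular F-box protein. I'm only asking about the family, which the other two treatments address. If both rescue, SCF is implicated whichever way the βTrCP wells go.

I expect the ratio of staining without Vpu to staining with it to move toward one under MLN4924 and dominant-negative Cullin1. I'll run the panel as written and report on SCF involvement.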